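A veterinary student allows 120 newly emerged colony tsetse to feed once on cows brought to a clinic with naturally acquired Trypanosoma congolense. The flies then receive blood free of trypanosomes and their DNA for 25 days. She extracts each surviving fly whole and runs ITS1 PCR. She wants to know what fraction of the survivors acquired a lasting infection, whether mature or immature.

PCR detects swallowed trypanosomes as well as established ones, and meal DNA reportedly lingers for up to eight days in a tsetse abdomen but only a day in the head.

Question 1. When does this make whole flies a poor sample?

It does so when an infected meal may have been recent, as in wild catches, which feed as often as every three days. The right sample is then the head with its proboscis. That single extract reveals Sodalis, T. vivax, T. congolense and, more often than dissection would suggest, T. brucei.

Question 2. Should this student have left out the abdomens?

No. The only infected meal was 25 days earlier, about three times the reported window. Even allowing for that window being a preliminary estimate, residue is not a plausible source of her bands. She also needs the abdomen to count immature midgut infections.

Question 3. How should she calculate her result?

She should confirm that negatives amplify with tsetse primers, divide positive flies by successfully tested survivors, and report that fraction as infected, with a binomial confidence interval.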